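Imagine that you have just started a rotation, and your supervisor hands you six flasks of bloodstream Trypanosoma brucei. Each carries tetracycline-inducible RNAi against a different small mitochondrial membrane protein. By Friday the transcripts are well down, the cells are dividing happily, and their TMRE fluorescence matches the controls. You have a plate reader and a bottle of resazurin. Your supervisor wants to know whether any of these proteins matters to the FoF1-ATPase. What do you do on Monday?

Most of you would titrate oligomycin, since it hits the enzyme itself. The trouble is that even severe depletion buys you only about a twofold change in EC50, and anything milder can vanish into the scatter. Your healthy flasks are no reassurance either, because these cells have far more enzyme than they need.

So squeeze the supply. In this life stage the ATPase burns ATP to hold the membrane potential, and that ATP enters through the ADP/ATP carrier. Block the carrier with carboxyatractyloside, and a strong knockdown can be ten or more times as sensitive as its control. Why? Perhaps two weakened steps in series are too much, or perhaps carrier levels also fall. We don't know.

The evidence is narrow, and assembly factors may behave differently, so begin with a pilot. Give both drugs to parental cells and a viable OSCP knockdown, induced and uninduced. Keep the drug whose shift stands furthest above the noise, however weak it seems. Look up cost and solubility beforehand, because living cells may need millimolar carboxyatractyloside.

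Next, induce your six lines for around four days, letting growth curves and immunoblots refine the timing. Any line that begins to die needs early, direct examination instead. Plate each induced culture beside its uninduced partner, each with its own untreated wells. Run ten doses in threefold steps down from your pilot's top concentration, so that both curves fit.

Now read the resazurin and take uninduced EC50 over induced EC50. When the uninduced curve never falls halfway, you have only a lower bound. Variation in the parental log ratios tells you what counts as a hit.

Are you finished? No, because a faulty carrier or ATP supply could also score, and the ratio doesn't measure complex loss. Blot for the carrier. Run blue native immunoblots, looking for fewer monomers and dimers and, with Fo defects, extra free F1. Finally, permeabilize the cells and use safranin O to see how well ATP polarizes their mitochondria.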